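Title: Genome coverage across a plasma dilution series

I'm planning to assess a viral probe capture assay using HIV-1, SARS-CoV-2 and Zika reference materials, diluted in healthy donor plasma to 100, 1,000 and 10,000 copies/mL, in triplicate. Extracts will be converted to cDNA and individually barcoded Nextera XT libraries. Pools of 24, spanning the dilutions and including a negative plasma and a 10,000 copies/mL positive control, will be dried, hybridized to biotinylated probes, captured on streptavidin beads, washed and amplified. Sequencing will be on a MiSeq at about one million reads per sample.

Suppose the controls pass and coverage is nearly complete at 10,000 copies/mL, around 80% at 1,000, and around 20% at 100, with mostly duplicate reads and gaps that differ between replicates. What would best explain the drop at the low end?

I'll follow a viral genome from the 100 copies/mL tube. If roughly 0.2–1 mL is extracted, it starts among only 20–100 copies. It must bind the extraction matrix, elute, enter the aliquot taken for reverse transcription and become double-stranded cDNA. Each stretch then needs suitable adapters at both ends during tagmentation, in competition with much more human material. Only a small fraction gets through, and any stretch lost before PCR is gone for good. Once amplified, the survivors are stable DNA in many copies, so drying and transfers matter much less.

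In the pool, a surviving fragment meets libraries with a hundred times more virus. Could they take its probes? They would have to occupy most of the matching probes, which are normally in large excess, and 10,000 copies/mL is a modest load. They can take a larger share of the reads, but that would cause the gaps only if distinct fragments were going unsequenced. Mostly duplicate reads tell me that the same few survivors are already being read repeatedly.

I also wonder about poor probe matches, but those would leave gaps in the same places across replicates, whereas these move.

My best explanation is therefore random sampling and loss of scarce templates before amplification, leaving low-complexity libraries. Deeper sequencing or smaller pools should add little. I would extract more plasma, carry more eluate into cDNA synthesis, or merge independent preparations, whose differing gaps should partly fill one another.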